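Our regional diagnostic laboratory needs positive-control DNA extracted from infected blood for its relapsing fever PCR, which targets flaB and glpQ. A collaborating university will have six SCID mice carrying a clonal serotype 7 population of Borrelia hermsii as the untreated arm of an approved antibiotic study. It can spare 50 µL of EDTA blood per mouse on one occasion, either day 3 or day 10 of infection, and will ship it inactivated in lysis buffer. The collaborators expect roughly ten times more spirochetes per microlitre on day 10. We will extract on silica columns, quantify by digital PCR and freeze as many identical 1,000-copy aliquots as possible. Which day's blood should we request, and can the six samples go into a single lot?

The first thing I would question about day 10 is whether the spirochetes will still be there, since in a normal mouse the first peak is cleared within days and a later bleed can land in a trough. That clearance depends on antibody, though, and SCID mice have no functional B or T cells. These animals are also untreated, so your collaborators' expectation of a sustained, higher density makes sense.

Next, will the population still be serotype 7? Not necessarily in pure form, because switching is spontaneous, and variants could reach different proportions in different mice even without antibody selection. But switching replaces the variable major protein gene at an expression site on a linear plasmid. Your targets, flaB and glpQ, are chromosomal and unaffected by it. Six populations from one clone should therefore supply the same templates, which removes that objection to both the later bleed and pooling.

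The mice will probably differ in density, and B. hermsii carries multiple chromosome copies per cell, with the number depending on growth conditions. That would matter if you assigned values from microscope counts. You are measuring target copies by digital PCR, however, so both sources of variation are absorbed into the measured concentration of the pool.

Could blood from sicker mice extract badly? White cell counts may change, but 50 µL is a small load for a typical silica blood column, and the washes routinely remove haem and EDTA. The richer extract will also be diluted about ten times further to reach 1,000 copies, which should leave less mouse DNA and less inhibitor in each aliquot. Nothing here offsets the prospect of roughly ten times as many controls.

Request day 10 blood and combine all six extracts into one well-mixed lot, then quantify and aliquot it as planned. I am confident in both choices.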